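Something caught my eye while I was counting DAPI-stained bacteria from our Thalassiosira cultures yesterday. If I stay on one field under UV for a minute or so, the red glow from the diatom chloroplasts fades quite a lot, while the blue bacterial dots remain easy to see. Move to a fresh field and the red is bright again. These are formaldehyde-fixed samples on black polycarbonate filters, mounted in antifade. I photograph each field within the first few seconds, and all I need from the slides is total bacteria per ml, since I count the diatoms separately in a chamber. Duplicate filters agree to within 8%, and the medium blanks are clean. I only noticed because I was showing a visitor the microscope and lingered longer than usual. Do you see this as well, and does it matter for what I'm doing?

What you're seeing is normal photobleaching of chlorophyll, and it doesn't matter for your bacterial counts.

Chlorophyll absorbs UV and fluoresces red, but sustained illumination destroys the pigment, especially in fixed cells, which have lost their active photoprotection. DAPI bound to DNA generally holds up better in antifade. Only the illuminated patch is affected, which is why the next field is bright again.

You photograph within seconds and count the diatoms separately, so nothing you measure depends on the red signal lasting. Duplicates within 8% and clean blanks are what you'd hope for from this method, so carry on as you are.

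The fading can even be useful. If a bright chloroplast ever hides bacteria attached to a diatom, take your usual photograph, let the red fade, then take a second.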